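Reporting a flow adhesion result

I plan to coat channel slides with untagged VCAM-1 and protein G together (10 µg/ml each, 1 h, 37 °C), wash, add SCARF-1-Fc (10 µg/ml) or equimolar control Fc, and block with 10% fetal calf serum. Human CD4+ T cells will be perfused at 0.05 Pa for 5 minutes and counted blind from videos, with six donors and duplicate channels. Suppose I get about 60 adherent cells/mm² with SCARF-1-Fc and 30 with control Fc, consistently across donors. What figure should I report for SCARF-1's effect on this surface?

The comparison depends on both surfaces carrying the same VCAM-1. Yours should, because it is adsorbed before the channels are treated differently, and being untagged, it does not compete with either Fc protein for protein G. Any space lost to protein G during coating is lost equally in both arms.

The serum block deserves a thought, since bovine IgG binds protein G. Fetal serum is low in IgG, though, giving very roughly 5 to 30 µg/ml at 10%. That is comparable to your coating concentration, but it arrives after the Fc proteins have bound, so it should mostly fill vacant sites. Some exchange is possible and would lower the SCARF-1 density, tending to shrink the effect. It would not create a consistent advantage over control Fc, and it is part of the surface you are describing.

I also considered whether space or cell supply could cap the count. At roughly 50 µm² per T cell, 60 cells/mm² cover only about 0.3% of the floor. Assuming a million cells per ml settling at around 1 µm per second, roughly 300 cells/mm² could approach the surface in five minutes. Delivery affects the absolute counts, but it is the same in both arms and would have to be nearly exhausted to compress the ratio badly, which looks unlikely.

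I would report a twofold increase in adhesion over control Fc, from 30 to 60 cells/mm², equivalent to a 100% increase or 30 additional cells/mm². Calculate the ratio for each donor from the averaged duplicates and give the geometric mean and confidence interval for the six donors. Describe it as the effect of SCARF-1-Fc co-immobilised with VCAM-1, at 0.05 Pa over five minutes, since the experiment does not test whether SCARF-1 supports adhesion on its own.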